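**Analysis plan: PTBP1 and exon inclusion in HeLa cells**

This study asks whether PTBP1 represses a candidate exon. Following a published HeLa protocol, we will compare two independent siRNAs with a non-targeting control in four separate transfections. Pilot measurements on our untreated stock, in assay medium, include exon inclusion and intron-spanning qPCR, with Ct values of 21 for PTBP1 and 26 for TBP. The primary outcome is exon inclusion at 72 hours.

A line borrowed from a publication makes a poor knockdown model when it barely expresses the target, since any phenotype is then probably off-target. Here PTBP1 amplifies five cycles ahead of the modestly expressed TBP, suggesting roughly thirty times as much transcript in the cells we will use. We will therefore proceed in HeLa as designed.

We will compare exon inclusion between each siRNA and its control, paired by transfection. We will attribute a change to PTBP1 if protein falls, both siRNAs agree, and an siRNA-resistant construct reverses it.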